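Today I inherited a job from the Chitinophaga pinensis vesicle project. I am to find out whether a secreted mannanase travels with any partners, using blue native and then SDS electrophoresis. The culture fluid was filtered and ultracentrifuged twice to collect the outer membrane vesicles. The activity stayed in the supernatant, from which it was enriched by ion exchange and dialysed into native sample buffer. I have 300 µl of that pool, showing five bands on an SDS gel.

I will load the pool after an ordinary cold clearing spin, with no extra cleanup. What settles this is the fraction I was given. The vesicles went into the pellet, and my enzyme came from the liquid above it.

I would think differently if I had that pellet dissolved in dodecyl maltoside. Such extracts can smear even when clear, possibly from all the membrane lipid they contain. I would then dilute the extract in buffer with 0.5% detergent and bring it back to volume on a 100 kDa ultrafilter. No membranes were dissolved to make my sample, so that reason is missing, and the filter could lose small free proteins that I want to see.

That leaves a routine run. I will measure the protein, add native loading buffer and run duplicate lanes cold with the usual blue cathode buffer. One lane gets stained, and the other goes into the SDS dimension. Any spot directly above or below the mannanase is a candidate partner, which I will need to confirm independently.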